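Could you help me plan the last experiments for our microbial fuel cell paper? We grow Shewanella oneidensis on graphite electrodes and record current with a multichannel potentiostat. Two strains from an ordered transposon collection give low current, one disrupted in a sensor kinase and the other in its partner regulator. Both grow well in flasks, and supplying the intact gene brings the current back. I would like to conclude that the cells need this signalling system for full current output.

Spend your remaining effort on a strain with neither gene, because it could overturn that conclusion. Your regulator mutant may still make a kinase that phosphorylates the wrong targets. Your kinase mutant may make a regulator that other donors activate and nothing resets. Both could give low current while cells without the whole system perform perfectly well. Supplying the intact gene would cure those problems too, and healthy flask growth does not exclude them.

First, rebuild both singles and make the double as markerless, in-frame deletions that remove every functional domain. Transposons can leave active fragments and alter nearby transcription.

Second, put the missing gene back into each single and both genes into the double, keeping expression close to native. Prepare empty-vector versions of the wild type and the three mutants.

Third, decide what drop in current would matter, and run all the strains together in replicated batches. Calculate confidence intervals for the double against the wild type and against each single.

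Fourth, let the double decide. If its current is low and the two genes restore it, full output requires the system. If the interval against the wild type excludes your chosen drop, the system is dispensable at that potential and in that medium, though a backup pathway or a role elsewhere remains possible. Noisy reactors that merely fail to differ significantly support neither statement.

Fifth, should only the singles perform badly, add one gene at a time to the double. A fall in current points to the unaccompanied protein. Repeat with its phosphorylation site mutated to test for phosphotransfer, and check expression of that gene and its neighbours for artefacts.

Finally, if you sequence electrode RNA, draw candidate targets from the double versus the wild type. Changes peculiar to the singles may be side effects.

There is little evidence on how common this problem is, and cross-talk is only a proposed cause, so your interpretation may well survive.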